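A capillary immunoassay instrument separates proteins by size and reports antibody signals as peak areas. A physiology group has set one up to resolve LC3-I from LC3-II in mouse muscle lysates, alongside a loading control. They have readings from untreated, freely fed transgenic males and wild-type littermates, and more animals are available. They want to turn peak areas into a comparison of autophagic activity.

The usual approach compares normalized peaks directly, but equal pools can conceal unequal turnover.

Suppose LC3-II forms at rate J. At steady state, removal also equals J, and the pool stays at P. If colchicine prevents an average fraction b of that removal for time t, with formation unchanged, the pool becomes approximately P + bJt. Therefore:

Mean colchicine signal − mean vehicle signal ≈ bJt.

Given comparable blockade, this difference tracks flux, and the genotype-by-colchicine interaction tests whether flux differs. Obtain it by injecting 0.4 mg/kg or vehicle intraperitoneally at hours 0 and 24, then sampling tibialis anterior at hour 48.

If bJt is buried in animal variation, however, genotypes look alike on any instrument. Fed mice usually give a measurable increase, but experience varies among laboratories, so first verify it in your own fed wild types.

Should that fail, basal flux remains unresolved. Do not chase a larger b, because 0.6 mg/kg can kill. Increase J by adding arms fasted during dosing, with explicit approval, water, close monitoring and the shortest fast that yields accumulation. These arms measure induced flux, so also include them whenever that is your question.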